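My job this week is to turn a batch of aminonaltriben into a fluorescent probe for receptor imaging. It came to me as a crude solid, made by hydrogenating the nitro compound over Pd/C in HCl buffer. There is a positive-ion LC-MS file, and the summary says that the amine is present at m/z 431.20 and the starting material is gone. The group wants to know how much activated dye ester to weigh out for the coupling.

I cannot calculate that from the crude weight yet. Hydrogenation in HCl can chlorinate a phenolic morphinan, probably on the phenol ring, and that amine would also take up dye. The evidence is thin, so I will check this batch.

Before dismissing minor peaks as over-reduction, I will extract 465.16, the target plus 33.96. I am looking for a peak separate from the target, with coeluting 467.16 at about one-third the intensity. If it appears, I will remove it, base the dye charge on purified amine, and request acetic acid instead of HCl next time.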